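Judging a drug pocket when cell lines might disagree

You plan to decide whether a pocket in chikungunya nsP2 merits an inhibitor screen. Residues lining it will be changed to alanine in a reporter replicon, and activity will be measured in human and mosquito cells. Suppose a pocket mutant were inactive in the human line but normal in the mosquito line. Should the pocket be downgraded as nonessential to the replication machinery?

The whole case against the pocket would rest on mosquito wells whose RNA nobody has identified. A double-alanine mutant of one chikungunya replicon gives this same pattern, and its mosquito cultures can hold almost nothing but wildtype after three days. Further reporter replicates or polymerase-dead controls will not uncover that.

**Check:** Retain RNA at 24, 48 and 72 hours. Amplify the pocket codons by RT-PCR from the later mosquito samples and inspect Sanger traces for mixed bases. Compare with the input transcript, and include a tube without reverse transcriptase.

**If wildtype is present:** The signal cannot show that the pocket tolerates mutation. A rerun from a fresh, confirmed clone may help, but must also be sequenced.

**If only mutant is present:** Rule out lingering input by showing clearly more RNA than the dead control with quantitative RT-PCR. Search the rest of the coding region for compensation, then weigh differences in temperature and wildtype amplification between lines.

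**Action:** Keep the pocket on the candidate list unless the mutant itself is shown to replicate well.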